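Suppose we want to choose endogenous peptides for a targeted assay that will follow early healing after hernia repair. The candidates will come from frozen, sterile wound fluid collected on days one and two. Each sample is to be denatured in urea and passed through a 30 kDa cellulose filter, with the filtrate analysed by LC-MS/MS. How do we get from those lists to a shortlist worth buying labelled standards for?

Begin with what puts a peptide on a list. It must be in the mixture at filtration, pass the membrane, survive desalting and be identified by the instrument. For a given peptide, we can write:

amount analysed = (amount in the fluid + net amount formed during preparation) × fraction recovered.

Treating the filtrate as the fluid's peptide content assumes that preparation hardly affects this quantity. Yet acute wound fluid in 6 M urea alone gives fewer bands and identifications than it does with 0.05% RapiGest or 0.1% trifluoroacetic acid (TFA) added. The additives might raise recovery, or some peptides might form during handling, and the balance is unsettled. Either way, a urea-only list offers fewer candidates, and later statistics cannot restore them. The procedure follows from this.

1. Choose the richer extraction. Mix 100 µL of fluid with 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, with RapiGest at 0.05% final. The urea becomes 8 × 300/400 = 6 M. TFA is a substitute, but gives about a sixth fewer peptides.
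2. Keep the input at 100 µL, since smaller volumes give shorter lists, and incubate for 30 minutes at room temperature.
3. Collect what can pass. Spin through a rinsed 30 kDa regenerated cellulose filter for 30 minutes at 14,000 g, wash with 100 µL of extraction buffer and pool.
4. View a portion on a silver-stained 10–20% Tricine gel. Acidify another, desalt on StageTips and run LC-MS/MS without digestion, which preserves the peptide ends.
5. Replicate, because duplicates share only around three-fifths of their peptides. One miss on day one doesn't make a peptide specific to day two.
6. Address the formation term by repeating the extraction after treatment with broad protease inhibitors. Persistence argues against new cleavage.

Re-extract any sparse urea-only samples with RapiGest, then order standards for candidates that recur across replicates and persist with inhibitors.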